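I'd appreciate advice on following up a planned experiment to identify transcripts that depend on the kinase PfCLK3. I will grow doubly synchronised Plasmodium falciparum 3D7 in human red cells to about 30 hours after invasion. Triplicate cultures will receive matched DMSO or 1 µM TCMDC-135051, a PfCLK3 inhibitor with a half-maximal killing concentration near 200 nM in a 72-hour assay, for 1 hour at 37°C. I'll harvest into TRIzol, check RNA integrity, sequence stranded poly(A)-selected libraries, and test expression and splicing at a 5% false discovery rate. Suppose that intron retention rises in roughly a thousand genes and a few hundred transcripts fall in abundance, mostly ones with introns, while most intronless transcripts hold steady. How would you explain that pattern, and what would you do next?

PfCLK3 phosphorylates splicing factors, so inhibiting it should leave introns in newly made RNA while existing mature messages decay. Your pattern fits that well: intron-containing transcripts are poorly replenished, and intronless ones are largely spared. General sickness or developmental delay is an unlikely explanation, because one hour is brief and neither should select so clearly for introns. The simplest reading is impaired splicing with consequent transcript loss.

Next, I would confirm several hits by RT-qPCR of spliced and unspliced forms across a short time course and dose range. Include an inhibitor-resistant PfCLK3 line, such as G449P, since a much weaker response there would tie the effect to this kinase.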